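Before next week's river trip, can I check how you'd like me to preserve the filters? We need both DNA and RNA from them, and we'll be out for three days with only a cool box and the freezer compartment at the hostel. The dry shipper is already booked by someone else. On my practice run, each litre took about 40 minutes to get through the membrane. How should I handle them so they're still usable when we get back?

Put each filter into RNAlater or an equivalent as soon as filtering ends. It preserves both DNA and RNA for about a week at 25 °C and a month at 4 °C, so you won't need the dry shipper.

Take prefilled, labelled, RNase-free tubes, with enough to submerge the filter, usually 1.5 to 2 mL for a loosely folded 47 mm membrane. For Sterivex cartridges, push out the water, add about 2 mL and cap both ends. Wear gloves, clean the forceps between samples and include a daily field blank.

I'd shorten the filtration, because RNA profiles can change within 40 minutes. Filter straight after collection, stop at 10 to 15 minutes and record the volume. Flow slows as the membrane clogs, so two or three filters in parallel will make up the biomass and can give you a spare.

Keep the tubes in the cool box throughout, and use the hostel freezer to refreeze a second set of ice packs. Back at the lab, store them at −20 or −80 °C. Cells can wash off, so recover those from the liquid when you extract.

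DNA/RNA Shield is a good alternative if you can't keep things cool, but it lyses cells, so extract the liquid too. Whichever you take, put one practice filter through your extraction kit this week to check the yield.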